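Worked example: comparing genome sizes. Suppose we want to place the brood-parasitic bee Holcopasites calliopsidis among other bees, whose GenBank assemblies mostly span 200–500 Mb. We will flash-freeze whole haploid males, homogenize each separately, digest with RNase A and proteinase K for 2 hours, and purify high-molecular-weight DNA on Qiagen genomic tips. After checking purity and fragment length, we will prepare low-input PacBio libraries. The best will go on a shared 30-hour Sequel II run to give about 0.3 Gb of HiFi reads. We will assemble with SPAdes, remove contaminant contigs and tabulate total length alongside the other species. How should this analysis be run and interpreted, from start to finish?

Assembly length approximates genome size only when nearly all the genome has been read several times, so start with the coverage. For a 200–500 Mb genome, 0.3 Gb of HiFi reads gives just 0.6–1.5-fold. Even with ideal random sampling, roughly 22–55% of bases would never be read, and only about 12–44% would be read at least twice. Haploid males remove heterozygosity, but cannot fill those gaps. Even a 150 Mb genome would get only twofold coverage.

The assembler makes this worse. SPAdes is built mainly for short reads and small genomes, and at this depth it has few overlaps to work with and little basis for separating real sequence from errors. Depending on filtering, you would get a small set of fragments or something close to the unassembled reads. Either total would largely reflect sequencing yield. The shortfall could easily be twofold or more, comparable to the whole range among your other bees, and could be mistaken for genome reduction in a parasite.

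Microbial and food DNA from whole bodies will reduce useful coverage somewhat further. Removing those contigs is sensible, but cannot recover the missing bee sequence. The extraction itself is reasonable, provided one small male supplies enough long DNA.

As planned, the total should not go in the table as a genome size. Keep the extraction and quality checks, but obtain roughly 10–15 Gb of HiFi reads from one male, giving at least 20–30-fold coverage at 500 Mb. That probably needs much or all of a SMRT Cell, with amplification if DNA is limiting. Assemble with hifiasm in a haploid-appropriate mode, remove contaminants and mitochondrial contigs, and check for roughly 95% or better Hymenoptera BUSCO completeness. Confirm that length plateaus as reads are added and agrees with a k-mer estimate or flow cytometry. Then compare it with similarly complete assemblies, remembering that short-read assemblies often omit repeats.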